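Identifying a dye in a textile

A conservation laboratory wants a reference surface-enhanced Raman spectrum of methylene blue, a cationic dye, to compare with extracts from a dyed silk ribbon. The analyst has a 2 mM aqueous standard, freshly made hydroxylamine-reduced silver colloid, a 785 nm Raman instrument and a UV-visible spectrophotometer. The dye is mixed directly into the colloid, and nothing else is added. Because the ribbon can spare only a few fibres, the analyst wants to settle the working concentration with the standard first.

The concentration should be found by a scan, because the dye has two jobs. It supplies the spectrum, and it aggregates the particles that enhance that spectrum. Adding enough to saturate the silver can therefore reduce the signal. Berberine, another cation, gives its strongest signal near 1 µM on this kind of colloid, several times less at 10-100 µM and nothing detectable at 0.1 µM. Too little probably fails to neutralise the particles, while an excess may reverse their charge, although this explanation is unconfirmed. Another dye may peak elsewhere, or show no peak.

1. Prepare stocks of 2, 20, 200 and 2000 µM. Add one volume of each to nineteen volumes of fresh colloid, giving 0.1, 1, 10 and 100 µM.
2. Measure each mixture immediately, keeping its age and the instrument settings the same. Integrate one resolved Raman band.
3. Record extinction spectra and look for the strongest aggregate band, near 700 nm. Methylene blue absorbs nearby, so run dye-only controls. A colour change or the mere presence of the band is insufficient, since overdosed mixtures also aggregate.
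4. Test intermediate concentrations around the best point. Repeat the spectra, and treat differences of 5-10% as ordinary scatter.
5. Normalise several bands to their own maxima and plot them against concentration. Matching curves argue against molecular reorientation as the cause.
6. Measure each ribbon extract both as prepared and diluted, since one intensity can belong to either side of a peak. Salts and other extracted material may shift the optimum. If the signal is weak, try less extract in fresh colloid before rejecting the batch.

A monolayer calculation cannot replace this scan. The estimate c = Nπd²/a uses the molar particle concentration N, diameter d and molecular footprint a, and uncertainty in N alone can move the answer across the entire peak.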